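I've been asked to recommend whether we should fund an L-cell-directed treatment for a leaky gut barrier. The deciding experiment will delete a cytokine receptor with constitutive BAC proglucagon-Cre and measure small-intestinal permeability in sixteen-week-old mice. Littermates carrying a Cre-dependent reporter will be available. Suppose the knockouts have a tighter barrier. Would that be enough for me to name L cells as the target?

I can't choose a target cell from that result. This driver also marks GLP-1-negative mesenchymal cells in mouse small-intestinal villi, so the receptor could be lost from stroma too. Checks in newborns or with a direct promoter reporter overlook them.

I'll request lamina propria scoring in sixteen-week duodenum from reporter mice with and without Cre. Individual reporter co-stains for GLP-1, vimentin and α-smooth muscle actin offer a practical characterisation. If labelled stroma expresses the receptor, it makes sense to test an epithelium-restricted driver. I won't recommend funding on this cross alone.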